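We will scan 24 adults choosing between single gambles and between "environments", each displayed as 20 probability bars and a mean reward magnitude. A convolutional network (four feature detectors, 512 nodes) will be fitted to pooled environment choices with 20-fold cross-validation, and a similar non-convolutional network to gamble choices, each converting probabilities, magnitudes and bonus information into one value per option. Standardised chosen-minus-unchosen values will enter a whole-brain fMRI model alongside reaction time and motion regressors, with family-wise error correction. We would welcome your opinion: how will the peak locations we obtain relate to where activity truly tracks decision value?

A network trained on choices learns to assign higher values to the options people prefer, and cross-validation checks that this mapping generalises. The fMRI model then uses only the trial-to-trial pattern of chosen-minus-unchosen value, since standardisation removes its scale.

Could the peaks reflect the use of networks instead of a conventional formula? For that to happen, the two approaches would have to order the trials substantially differently. Here both would draw on the same probabilities, magnitudes and bonuses to explain the same choices, so any versions that predict well should give strongly correlated regressors. Their differences might alter peak heights or cluster edges, but are unlikely to move the main effects to other regions. Including reaction time also limits contamination by time on task.

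The main corrected peaks should therefore fall within or close to regions that truly track decision value, for both kinds of choice. With 24 participants, expect coordinates to be accurate to roughly several millimetres to a centimetre, and some weaker regions to miss the threshold. The approach is sound for this purpose.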